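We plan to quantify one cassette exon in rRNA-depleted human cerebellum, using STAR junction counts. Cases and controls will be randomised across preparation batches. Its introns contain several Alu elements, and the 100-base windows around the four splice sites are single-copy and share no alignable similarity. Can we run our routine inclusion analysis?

Best answer. Batch confounding is the obvious concern, and randomisation takes care of it.

Repeat-rich RNA also raises the possibility of reads being divided between similar sequences to hide a mismatch. STAR can thereby report canonical, recurring introns that were never spliced. For that to happen, though, the two ends of the junction must resemble each other.

Yours don't. Junctions with unrelated flanks are exactly those that a similarity and copy-number screen retains at its first test. The Alu elements elsewhere in the introns provide no matching copies at the sites you are counting.

Go ahead with your usual read-support threshold, calculate inclusion from the two inclusion junctions and the skipping junction, and compare cases with controls.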